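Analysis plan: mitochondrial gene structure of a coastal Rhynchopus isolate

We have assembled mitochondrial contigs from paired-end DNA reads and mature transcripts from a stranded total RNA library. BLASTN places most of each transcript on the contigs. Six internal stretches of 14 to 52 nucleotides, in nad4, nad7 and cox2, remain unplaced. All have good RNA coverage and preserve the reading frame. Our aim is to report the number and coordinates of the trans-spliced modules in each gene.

The customary next move would be to reduce the BLAST word size and hunt for six mini-modules. We will begin with the neighbouring modules, because dense A-to-I and C-to-U editing near their ends can cut alignments short. Smaller words may still miss such sequence, and neither coverage nor an intact frame separates the two explanations.

1. For each stretch, we will extract the genomic sequence directly after the upstream match and directly before the downstream match, in transcript orientation, taking the gap length plus 20 bases.
2. We will recode G as A and T as C in both genome and cDNA, then extend from both sides without gaps. This is the deciding test, and either side or both may contribute.
3. With the original bases restored, we will accept only genomic A opposite cDNA G and genomic C opposite cDNA T as edits. At equal base frequencies, L recoded bases match by chance with probability 0.5^L, so very short extensions will remain provisional.
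4. Remaining junctional T runs will be considered as appended uridines, which can reach about 50 nucleotides.
5. Where an extension fits, we will enlarge the module without changing the count. Edits and appended uridines will be recorded separately, and bases attributable to either will be flagged.
6. We will remap RNA reads with a reduced-alphabet aligner, exclude genomic variants using DNA reads, and seek precursor reads linking each stretch to both the module body and its unprocessed flank. Editing should generally improve protein similarity to homologues. Critical inosines can be checked by glyoxal treatment, RNase T1 cleavage and primer extension.
7. Where neither flank fits, we will search all contigs and raw DNA reads with the same tolerance. Stretches still lacking a source will be reported as unassigned, since real short modules and unsampled chromosomes remain possible.

Relatives will only guide where we look, as individual editing sites are seldom conserved. Evidence for falsely inferred mini-modules is limited, so each gap will be judged separately.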